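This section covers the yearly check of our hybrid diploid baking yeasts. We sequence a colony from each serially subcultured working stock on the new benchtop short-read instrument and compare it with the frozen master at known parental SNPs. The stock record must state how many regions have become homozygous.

1. Record only unmerged runs of at least ten SNPs homozygous for one parent. Shorter runs, especially of two or three, can be shared genotyping errors even in carefully aligned 70x data.
2. Keep shorter runs uncounted until independently confirmed, because normal depth does not validate them.
3. Sequence all four spores of a tetrad from several of these colonies, because haploids are easier to genotype. Only 4:0 segregation confirms a run.
4. Reset the minimum to the lowest SNP count from which all tested runs pass, because ten is provisional on a new instrument.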